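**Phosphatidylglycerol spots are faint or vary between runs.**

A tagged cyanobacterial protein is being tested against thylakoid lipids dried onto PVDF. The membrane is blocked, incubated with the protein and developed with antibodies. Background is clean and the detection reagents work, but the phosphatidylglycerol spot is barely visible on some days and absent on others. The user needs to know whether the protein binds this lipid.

Suspect the separate blocking step, which can suppress genuine binding, perhaps by covering lipid head groups before the protein reaches them. Omit it. Combine the protein, at 1–5 µg/mL, with 3% BSA in PBS containing 0.1% Tween 20, made fresh because stale buffer can also cause failure. Transfer the dried membrane directly into this solution and rock overnight at 4°C, then wash and develop as usual. This remedy rests on sparse evidence, so verify it against a pre-blocked replicate given the same time with protein and imaged in the same exposure.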